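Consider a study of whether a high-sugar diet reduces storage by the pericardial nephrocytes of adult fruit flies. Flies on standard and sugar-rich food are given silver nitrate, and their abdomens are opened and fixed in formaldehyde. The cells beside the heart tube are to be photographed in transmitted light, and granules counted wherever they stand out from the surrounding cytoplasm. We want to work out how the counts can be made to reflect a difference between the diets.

Give every cell the same deliberate UV exposure before photographing it, starting from about 10 seconds of mercury light through the DAPI cube. The reason follows from how a count arises.

A granule is counted only if it absorbs enough light to stand out. Its absorption depends on both the silver present and that silver's chemical state. Unexposed inclusions can be yellowish and escape notice, while UV leaves them permanently brown, probably through reduction to metal. Hence the count depends on storage and on light history.

Withholding UV equalises that history but leaves pale granules uncounted. Searching by DAPI fluorescence darkens them unequally. A fixed dose that completes the colour change solves both problems, provided cells are found in brightfield, the optics stay constant and exposures do not overlap.

This behaviour is known only qualitatively, from larval garland cells. Check spare adult tissue at 0, 5, 10, 20 and 40 cumulative seconds, and take the shortest time that completes any darkening. Confirm that irradiated silver-free cells lack brown granules. Nothing here makes darkness proportional to silver content.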